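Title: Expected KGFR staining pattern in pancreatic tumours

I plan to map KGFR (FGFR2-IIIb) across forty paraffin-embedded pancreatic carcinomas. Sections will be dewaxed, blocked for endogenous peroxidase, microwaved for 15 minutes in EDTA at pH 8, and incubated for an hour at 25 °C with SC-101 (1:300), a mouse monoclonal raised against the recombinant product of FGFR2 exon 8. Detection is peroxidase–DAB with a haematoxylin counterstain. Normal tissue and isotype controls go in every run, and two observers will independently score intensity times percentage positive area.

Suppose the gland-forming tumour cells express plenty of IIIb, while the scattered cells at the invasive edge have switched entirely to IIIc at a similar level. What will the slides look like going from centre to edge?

Your edge cells still make FGFR2, so the pattern depends on whether SC-101 can tell the two isoforms apart. IIIb and IIIc differ in the second half of the third immunoglobulin-like domain, encoded by exon 8 in IIIb and exon 9 in IIIc. Those segments are related, so a shared epitope is conceivable. However, your immunogen excludes the large regions common to both receptors, and the alternative segments differ at roughly half their positions. With similar expression in both populations, the antibody would have to bind IIIc nearly as well as IIIb to flatten the contrast. That is unlikely for a monoclonal against this region, and weak cross-reactivity would give only a faint tint.

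The other question is whether an antibody raised against recombinant protein can find its epitope in fixed, embedded tissue. A short fragment tends to elicit antibodies to linear sequence, which usually suits heat-retrieved sections, and your normal tissue control would reveal a general failure. Uneven fixation can create gradients, but these follow the block's geometry and would hardly single out invading cells while sparing neighbouring glands.

You should see brown membranous and cytoplasmic staining in the gland-forming tumour cells, giving way to scattered edge cells that show blue nuclei and little or no DAB. Any IIIb-expressing glands near the edge should stay brown, and the stroma should be largely negative. Scores will therefore fall from centre to edge, correctly reporting loss of KGFR even though total FGFR2 is maintained.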